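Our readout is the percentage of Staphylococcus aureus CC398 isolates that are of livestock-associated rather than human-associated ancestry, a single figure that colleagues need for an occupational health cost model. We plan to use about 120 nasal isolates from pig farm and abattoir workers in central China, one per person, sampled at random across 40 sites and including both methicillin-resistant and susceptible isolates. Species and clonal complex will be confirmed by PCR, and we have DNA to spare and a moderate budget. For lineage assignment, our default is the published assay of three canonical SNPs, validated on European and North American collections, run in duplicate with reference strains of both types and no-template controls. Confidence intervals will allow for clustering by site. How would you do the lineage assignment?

The sampling supports the intended estimate, with one isolate per person, random selection and both resistance classes. With 120 isolates and modest clustering, the 95% interval will be roughly ten percentage points either way at its widest. PCR confirmation excludes other clonal complexes, and duplicates and controls should catch contamination and miscalls. Recurrent mutation at three sites is unlikely to matter in so clonal a lineage.

The harder question is whether correctly called SNPs mean the same thing in central China. Canonical SNPs mark particular branches of the tree from which they were chosen. A local livestock lineage that split off before those mutations arose, or moved into pigs independently, could carry the human-type alleles. It would give a clean, reproducible result while both reference strains behaved perfectly. European and North American validation cannot exclude this, and including susceptible isolates increases the chance of meeting poorly represented lineages.

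The error need not be small, because a single regional clone can spread through many farms. If one made up a quarter of the collection and was misassigned, the estimate would shift by 25 points, well beyond the confidence interval, and pass directly into the cost model. Whether such a clone is present is unknown, and the assay could not reveal it. Adding scn and tet(M) would offer clues, but these mobile genes cannot settle ancestry.

Sequencing a subset would help only partly, since even 20 concordant isolates leave room for an error rate near 15%. At roughly US$50 to $100 per genome, sequencing everything would cost $6,000 to $12,000 before analysis. That seems compatible with a moderate budget, and the DNA is available.

I would replace the assay with whole-genome sequencing of all 120 isolates, assigning ancestry from a recombination-filtered core-genome phylogeny that includes public Chinese pig and human genomes alongside references for both established lineages. Any unresolved isolates should be carried into the cost model as a range around the percentage.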